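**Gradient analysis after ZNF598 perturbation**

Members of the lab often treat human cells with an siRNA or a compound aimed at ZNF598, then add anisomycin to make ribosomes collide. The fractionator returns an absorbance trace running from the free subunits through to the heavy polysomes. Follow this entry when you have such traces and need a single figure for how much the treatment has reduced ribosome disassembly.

1. Make sure the set includes control, treated and ZNF598-knockout cells, each with and without anisomycin, because the controls define your scale. Start near 500 nM and choose the exposure that separates them best.
2. Keep halfmer shoulders out of the score. Although splitting can leave a 40S subunit on the mRNA, anisomycin generates halfmers in knockouts too, so including them hides inhibition.
3. Take polysome, 60S and 80S areas over total ribosomal area. ZNF598 loss dampens the polysome fall and the rise in both other peaks, so using 60S alone wastes evidence.
4. Find Δ, the stressed value minus the unstressed value, to allow for starting differences.
5. Work out inhibition as 100 × (Δcontrol − Δtreated)/(Δcontrol − Δknockout). Average the regions with control separation clearly above noise, since they reflect one redistribution.
6. Treat the knockout too, because a ZNF598-dependent effect should disappear there.
7. Look for disagreement between regions or shifted baselines before reporting. Support comes from only one cell line, and the combined score still needs validation.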